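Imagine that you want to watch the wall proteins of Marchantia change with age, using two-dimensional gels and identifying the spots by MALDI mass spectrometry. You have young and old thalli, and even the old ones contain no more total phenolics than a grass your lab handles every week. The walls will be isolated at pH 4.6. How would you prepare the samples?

Most of you would grind with DTT and count on gel filtration to tidy up. But old Marchantia can brown heavily despite DTT, however ordinary its phenolic content, and the color survives the column. Oxidized phenolics can already be attached to your proteins.

So act before you break the tissue. Combine 10 mM tris(2-carboxyethyl)phosphine, or TCEP, with 20 mM DTT and polyvinylpolypyrrolidone, and correct the pH to 4.6. TCEP keeps reducing in acid, where DTT probably falters. More identifications aren't guaranteed, so first check that your oldest sample gives a light brown extract and reproducible spots.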